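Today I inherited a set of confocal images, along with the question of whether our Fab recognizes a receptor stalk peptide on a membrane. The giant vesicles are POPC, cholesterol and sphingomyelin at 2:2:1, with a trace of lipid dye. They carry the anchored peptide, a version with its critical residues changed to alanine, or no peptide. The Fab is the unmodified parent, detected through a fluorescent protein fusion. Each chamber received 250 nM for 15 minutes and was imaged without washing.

A rushed answer based on the brightest rims would confuse binding with differences in illumination and focus. I need normalized intensities from a fair sample.

First, can I use these vesicles as they are? Bare, cholesterol-rich bilayers can mislead when a Fab carries an aromatic group added to seek membranes. Such a conjugate can stick without any epitope, even though it leaves antigen-negative cells dark, and the remedy is to include a few mol% of PEG-lipid. My Fab is the parent and has no such group. That source of binding is absent, so I will keep the preparation and do the ordinary analysis.

1. I will confirm that laser power and detector settings match across chambers, and exclude saturated images.

2. I will pick at least 20 intact, apparently unilamellar vesicles per condition in the lipid channel, so that Fab brightness cannot influence my choice.

3. At each equator, I will divide the membrane intensity in the Fab channel by the nearby background intensity. A ratio of 1 means no detectable binding.

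4. I will plot every vesicle for the three conditions, keeping separate preparations identifiable because vesicles from one batch are not independent repeats.

5. If the intact peptide gives ratios clearly above 1 while the mutant and empty vesicles stay near 1, I will report epitope-dependent binding at 250 nM. One concentration will not give me an affinity.

If all three sets are dark, I should not immediately blame peptide incorporation. An epitope close to the surface may be hard to reach in a thick, stiff, cholesterol-rich membrane. I would then test the same peptide in POPC vesicles as a positive control. For now, the existing images are suitable, and I can start selecting vesicles.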